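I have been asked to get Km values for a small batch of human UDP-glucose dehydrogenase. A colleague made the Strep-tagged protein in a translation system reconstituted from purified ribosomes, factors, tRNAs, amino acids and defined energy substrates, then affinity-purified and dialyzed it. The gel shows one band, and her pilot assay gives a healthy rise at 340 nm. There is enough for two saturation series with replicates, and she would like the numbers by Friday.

Before spending any protein, I should think about what could be bound to it. When this enzyme is grown in E. coli, it picks up UDP-4-keto-xylose from the cell. That inhibitor stays on through dialysis and gel filtration, produces a lag and raises the apparent Km values. For such a batch, I would wash the loaded column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, and verify removal.

This batch, however, was translated from purified components. It never met a cytoplasm or a crude extract, and the mixture supplies no UDP-sugars. There was no host metabolite to capture, so stripping would only cost scarce material. I will use the enzyme as it is.

1. I will measure the protein concentration against a dialysis buffer blank and prepare fresh substrate stocks.
2. I will set up assays at pH 7.5 and 25 °C with about 100 nM enzyme, checking that the rate scales with the amount added.
3. I will vary UDP-glucose from about 2 to 400 µM while holding NAD+ at 5 mM.
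4. I will vary NAD+ from about 10 µM to 5 mM while holding UDP-glucose at 400 µM. Both series will have replicates and blanks without enzyme.
5. I will take linear slopes at 340 nm before 10% of the limiting substrate is consumed. The NADH extinction coefficient is 6,220 per molar per centimeter, and each UDP-glucose yields two NADH.
6. I will fit v = Vmax[S]^h/(Km^h + [S]^h) and inspect the residuals. A Hill coefficient slightly below one for NAD+ would be unsurprising, since the clean enzyme has mild negative cooperativity.

Then I can send her the fitted constants, their confidence intervals and the assay conditions, and read them as properties of the enzyme itself.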